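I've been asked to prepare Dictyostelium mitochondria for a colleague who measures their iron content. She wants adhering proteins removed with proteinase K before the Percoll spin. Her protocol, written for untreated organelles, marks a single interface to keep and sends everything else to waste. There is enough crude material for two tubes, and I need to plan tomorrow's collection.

Her mark could be too high. Digestion can send intact Acanthamoeba mitochondria from 25%/35% down to 35%/50%, probably by releasing attached membranes that keep them afloat. I don't know whether Dictyostelium does the same, but removing very little protein is no guarantee that the band stays put. I'll underlay both gradients with isotonic 50% Percoll, load one with digested and one with undigested material, and save every interface separately. Mitochondrial and contaminant markers, together with protease protection, will tell me which fraction she gets.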